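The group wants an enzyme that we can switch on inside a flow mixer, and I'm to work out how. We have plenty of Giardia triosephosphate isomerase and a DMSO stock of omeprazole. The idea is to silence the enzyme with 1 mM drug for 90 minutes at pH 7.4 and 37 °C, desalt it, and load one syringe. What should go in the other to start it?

A switch needs a removable block, and this one's reputation for removability was earned under other conditions. If a reagent takes a different path onto a protein, the customary way of getting it off may fail.

Dithiothreitol (DTT) would be the natural choice, since it cleaves omeprazole's gastric disulfide. But that forms after acid activation, which we're omitting. We could get flat traces and waste days blaming the mixer.

For this enzyme, the neutral reaction is known to give cysteine adducts that resist DTT, probably thioethers at benzimidazole carbon 2. DTT only prevents more inactivation, and releases neither thiols nor activity.

I need to change the blocking step. I'll try acid-activated drug, returned to pH 7.4, on a small aliquot, then give it 5 mM DTT for 15 minutes. That should favour a cleavable disulfide, but I'll load the mixer only if activity and thiols both return.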